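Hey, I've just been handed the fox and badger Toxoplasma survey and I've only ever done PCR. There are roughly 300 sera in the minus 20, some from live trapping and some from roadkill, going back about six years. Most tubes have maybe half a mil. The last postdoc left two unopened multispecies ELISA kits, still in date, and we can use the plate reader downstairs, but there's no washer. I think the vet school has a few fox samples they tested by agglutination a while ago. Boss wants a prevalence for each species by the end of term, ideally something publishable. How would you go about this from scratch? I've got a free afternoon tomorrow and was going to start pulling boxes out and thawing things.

Don't thaw anything yet. Spend tomorrow listing species, date, location, source and volume, keeping tubes frozen.

- Check that the kit's conjugate is validated for foxes and badgers, and count wells. Duplicates need about seven plates, singles four.
- Borrow the vet school's sera and pilot a few strips, including both species and some roadkill samples.
- Thaw once in the fridge, spin, score haemolysis and make 50 µL aliquots. Treat them as infectious.
- Hand washing works fine. Follow the insert, typically 300 µL three to five times, then tap dry.
- For publication, check about 30 sera per species, spanning negative to strong, by modified agglutination (usual cut-off 1:25). If agreement is poor, use agglutination throughout.

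Report each seroprevalence with a 95% confidence interval, and check whether excluding roadkill changes it.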